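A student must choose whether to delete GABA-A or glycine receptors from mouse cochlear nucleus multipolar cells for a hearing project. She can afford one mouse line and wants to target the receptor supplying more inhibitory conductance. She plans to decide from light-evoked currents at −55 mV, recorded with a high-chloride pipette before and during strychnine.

**What would a quick amplitude ranking get wrong?** It could dismiss a substantial GABA-A conductance and select the wrong mouse. GABA-A currents can reverse 10–15 mV below glycine currents, close to her holding potential.

**How can she tell?** Laboratories disagree, so she should plot current against voltage in about five cells, using the strychnine-resistant response for GABA-A and the subtracted response for glycine. Zero crossings separated beyond error and untreated drift reveal bias.

**What should decide the purchase?** If they separate, she should use slopes, a reasoned though unvalidated improvement here, and target the receptor with the steeper curve.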